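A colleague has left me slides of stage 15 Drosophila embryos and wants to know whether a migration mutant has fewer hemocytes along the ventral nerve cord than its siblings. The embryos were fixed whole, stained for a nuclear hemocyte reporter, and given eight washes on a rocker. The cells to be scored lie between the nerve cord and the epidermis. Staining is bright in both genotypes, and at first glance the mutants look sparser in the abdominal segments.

I should count these slides as they are and compare the genotypes in the usual way.

The eight washes would give me pause if these were hemocytes on the outside of dissected imaginal discs. There, wash fluid acts on exposed cells: too little washing leaves a loose, variable background, and vigorous washing can remove recruited cells too. Three or four gentle 10-minute washes are the starting point, although labs have had mixed experiences and I would check with my own series. Here the cells are fixed beneath the epidermis of a whole embryo. Buffer cannot carry them away, so the washes just clear unbound antibody, and titrating them would reveal nothing about attachment.

My plan is as follows.

1. I will have someone code the images so that I score without knowing the genotype.
2. I will confirm stage from gut and body shape, because a developmental delay could mimic a migration defect. Torn or badly oriented embryos will be excluded by the same rule in both groups.
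3. I will collect confocal stacks with matched settings, covering the same segments and the full depth of the ventral hemocyte layer.
4. I will check that nuclei are clearly labeled throughout that depth, then count each once and record its segment.
5. I will also examine the head and other regions, to help distinguish cells that failed to migrate from an overall shortage of hemocytes.
6. I will plot one total per embryo and compare genotypes with a count model that accounts for collection batch, giving the effect size and confidence interval.

I will report ventral hemocytes per embryo over the specified segments, with the staining protocol in the methods. If the mutants have fewer, I can take that as a real difference in how many cells occupied the region at fixation.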